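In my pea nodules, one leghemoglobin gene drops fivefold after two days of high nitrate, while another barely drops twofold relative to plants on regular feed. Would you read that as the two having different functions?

No, not on that evidence alone. It suggests that the genes are regulated differently or expressed in different parts of the nodule, while their proteins could still do the same job. Pea does have leghemoglobin types that differ in oxygen affinity and distribution, so the idea is reasonable, and it is worth checking which types yours are.

I'd work through it in this order.

1. Check that the difference is real. Fivefold versus twofold is only about 1.3 qPCR cycles. Using at least four biological replicates, calculate the Cq difference between the two genes in each sample and test whether nitrate changes it. This conveniently cancels out the reference gene.
2. Make sure each assay measures one gene. Leghemoglobins are similar enough that primers can pick up a less responsive relative and still give one melt peak. Target the 3' untranslated regions, sequence the products and confirm efficiencies of about 90 to 110%.
3. Check whether your regular feed contains nitrate. In Lotus, even 0.5 mM lowers some leghemoglobin transcripts more than others. If pea does likewise, your twofold gene could already be partly repressed in the controls. To find out, raise inoculated plants without nitrogen and compare two days at zero, your feed's level and high nitrate.
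4. Consider location, which is my best biological guess. Pea nodules have young tissue at the tip and older tissue toward the base, so a gene expressed where nitrate acts first will fall further in a whole-nodule extract. Compare tip, middle and base pieces, or use in situ hybridization for finer detail.
5. Test timing by sampling at 0, 1, 2 and 4 days with matched controls. If the second gene catches up, it may simply respond later or have a more stable transcript.

Look at starting abundance too, because halving a dominant transcript can remove more leghemoglobin message than a fivefold drop in a minor one.

To claim different functions, you would want different oxygen binding by the proteins, distinct knockdown phenotypes, or unequal rescue of a deficient mutant from the same promoter. Until then, if the first two checks hold, I'd write that the genes are "differentially responsive to nitrate" and state the nitrate concentration of both feeds.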